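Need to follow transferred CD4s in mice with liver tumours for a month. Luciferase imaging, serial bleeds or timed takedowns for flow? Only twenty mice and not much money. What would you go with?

I'd go with timed takedowns, plus small bleeds from the same mice. Blood alone can mislead, because falling counts could mean either cell loss or migration into the liver.

1. Transfer congenically marked cells, typically 1 to 2 million per mouse, recording their CD4 purity.
2. Take six mice each at days 7, 14 and 28, leaving one no-transfer control and one spare. If you're comparing two treatments, use five per group at days 7 and 28. Bring the last takedown forward if tumours approach humane endpoints.
3. Bleed the final cohort weekly, taking about 50 µL from the saphenous vein.
4. At takedown, perfuse with PBS and collect tumour, uninvolved liver, spleen and the portal and coeliac nodes. Weigh the tumour and liver samples, digest, and remove hepatocytes with 35 to 40% Percoll.
5. Stain for viability, CD3, CD4, CD8, CD45.1 and CD45.2, adding counting beads to get cells per gram.
6. Count CD3+ CD8-negative donors by congenic marker, then split by CD4 for each tissue and time point. Activated tumour-specific donors can be CD4-negative within a week, so CD4 gating or enrichment may understate persistence.

Imaging is better if your main question is trafficking over time and you already have luciferase-positive T cells, luciferase-negative tumours and cheap scanner access. However, the liver absorbs light strongly, so small populations disappear. Bleeds alone will do if you only need circulating persistence.

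Fix a slice of every tumour too, so you can check later whether T cells get inside or stop at the margin.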